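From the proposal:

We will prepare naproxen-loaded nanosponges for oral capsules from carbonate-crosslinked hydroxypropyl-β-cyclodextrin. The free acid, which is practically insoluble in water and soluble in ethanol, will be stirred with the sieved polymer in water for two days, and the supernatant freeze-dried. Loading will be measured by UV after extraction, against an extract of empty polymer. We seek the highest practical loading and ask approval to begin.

Review: One might fear that polymer leachates will inflate the absorbance, but the empty-polymer blank deals with that. My reservation concerns a medium that encourages binding while leaving most of the guest undissolved. A network probably takes in only what reaches it in solution, and it has room between its crosslinks as well as in its binding sites. A weaker-binding solvent carrying far more guest can therefore win. I suspect that water will underfill this polymer with naproxen, with further losses in the discarded sediment, and that the capsules will be needlessly bulky.

Please add an ethanol arm before starting. Dissolving a drug fully in ethanol and filtering off the soaked polymer can improve loading about tenfold over your procedure, but naproxen needs its own comparison. First wet a little polymer with absolute ethanol, since some networks become unusably sticky. If it holds up, use 10 mg/mL drug and 5 mg/mL carrier for 48 hours at room temperature, protected from light. Filter and dry for three days at 25 °C. Recover water and 50% ethanol batches identically, and adopt whichever assays highest.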